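To gauge how vigorously white blood cells respond, researchers stimulate a blood sample and measure light from the resulting chemistry. In horses the glow peaks after about an hour, far later than reported for pigs or deer, for reasons unknown. A half-hour recording makes a slow response look small.

Cancer researchers face something similar with a drug that blocks the enzyme MTAP. Some cell lines seem immune at six days, when another has already responded, but are highly sensitive by twelve, possibly because they compensate at first. In both fields, the front-runner sets a closing time that disqualifies the stragglers.

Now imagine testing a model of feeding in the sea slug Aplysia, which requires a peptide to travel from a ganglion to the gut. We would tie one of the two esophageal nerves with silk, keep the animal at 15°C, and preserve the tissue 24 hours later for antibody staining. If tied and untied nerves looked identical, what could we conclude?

Here is another lone measurement, timed for the quickest plausible response and blind to slower ones. The front-runner this time is the rapid transport of cargo along nerve fibres, which promises a traffic jam at the knot by morning. Seeing none, we might announce that the peptide goes nowhere. Yet unchanged staining is normal in this nerve after one day, and settles nothing.

The experiment needs three days, as even two is unreliable. Unlike the blood and cancer assays, it also needs a different signal. The jam may never show, while fibres separated from their cell bodies lose their stain, probably as they degenerate. Preserve both nerves at 72 hours and compare them. Fading on the gut side would support the model, whereas fading on the ganglion side would place most of the cell bodies out toward the gut.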